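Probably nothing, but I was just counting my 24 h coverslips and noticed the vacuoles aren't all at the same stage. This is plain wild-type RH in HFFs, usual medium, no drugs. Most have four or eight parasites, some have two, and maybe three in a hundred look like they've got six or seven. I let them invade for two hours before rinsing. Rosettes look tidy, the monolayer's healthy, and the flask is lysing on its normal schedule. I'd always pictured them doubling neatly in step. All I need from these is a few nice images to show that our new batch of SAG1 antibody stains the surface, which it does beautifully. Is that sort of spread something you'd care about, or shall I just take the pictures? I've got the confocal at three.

Just take the pictures. That spread is normal for RH at 24 hours. Your parasites invaded over two hours and vary a little in when they start dividing, so with a cycle of six to eight hours you expect mostly fours and eights with some twos. The occasional six or seven is usually an eight with parasites hidden out of plane, or a vacuole dividing slightly out of step.

Pick a few flat rosettes of four or eight, where the SAG1 outline will be clearest, and take single optical sections through the middle, since these show the surface rim better than a projection.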